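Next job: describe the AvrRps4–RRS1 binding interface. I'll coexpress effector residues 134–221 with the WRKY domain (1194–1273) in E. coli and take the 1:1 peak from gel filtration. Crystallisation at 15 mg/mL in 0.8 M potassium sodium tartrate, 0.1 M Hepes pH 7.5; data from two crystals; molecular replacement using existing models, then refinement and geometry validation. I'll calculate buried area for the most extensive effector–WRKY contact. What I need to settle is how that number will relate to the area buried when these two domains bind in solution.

Buried area is the solvent-accessible surface of the two separated chains minus that of the complex, so it depends on which pair of neighbours I take from the lattice. A crystal contains packing contacts as well as the binding interface. Could the largest contact be mere packing? That is mainly a risk for weak complexes or those of unknown stoichiometry. These domains will have assembled in the cell and stayed together through gel filtration as a 1:1 complex, and such an interface normally survives crystallisation and exceeds the packing contacts. Tartrate at 0.8 M could weaken salt bridges somewhat, but is unlikely to make a preformed complex dock in a different way at neutral pH and 15 mg/mL.

The calculated area should therefore be a good estimate of the area buried in solution. Mobile side chains and disordered residues at the rim may shift it modestly, by roughly 10%. I'll use a 1.4 Å probe, round the result, and state whether it is the total for both partners or half that value, the conventional interface area.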